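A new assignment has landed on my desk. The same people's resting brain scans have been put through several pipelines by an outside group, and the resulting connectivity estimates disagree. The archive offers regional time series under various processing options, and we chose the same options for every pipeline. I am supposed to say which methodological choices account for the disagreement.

Such archives come from batch scripts, which can write a file named "filtered" without ever filtering it. Matching names therefore cannot guarantee matching processing. For every pipeline and person, I will compare the filtered and unfiltered variants, treating a maximum absolute difference of zero as duplication. I will also look for spectral attenuation above the stated upper cutoff to see which series were really filtered. Then I will measure within-person gaps in Fisher z before and after equalising the filtering. Documented differences become candidates for the remainder, which could be most of it.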